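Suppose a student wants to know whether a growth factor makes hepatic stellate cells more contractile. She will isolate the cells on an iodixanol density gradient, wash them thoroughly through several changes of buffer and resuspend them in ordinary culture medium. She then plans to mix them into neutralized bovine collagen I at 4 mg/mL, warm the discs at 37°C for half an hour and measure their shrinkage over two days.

Question 1. Under what circumstances does iodixanol interfere with making a collagen disc?

It interferes when it is in the mixture while the collagen is supposed to set. A concentration as low as 3% keeps neutralized collagen I liquid through the routine warming period. Someone who needed about 22% for index matching would therefore form the gel first and test soaking on an extra disc.

Question 2. Does the gradient put this student's discs at risk?

It does not, because the thorough washes remove the iodixanol before the cells meet the collagen. The cells arrive in ordinary medium, and nothing later in the assay adds the compound back. What matters is the composition of the casting mixture, which contains no iodixanol to block setting.

Question 3. How should she prepare the discs?

She should neutralize the collagen on ice at 1x salt, add the washed cells and cast as usual. The normal incubation at 37°C is the right step, so she should let the discs set and proceed with the contraction assay unchanged.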